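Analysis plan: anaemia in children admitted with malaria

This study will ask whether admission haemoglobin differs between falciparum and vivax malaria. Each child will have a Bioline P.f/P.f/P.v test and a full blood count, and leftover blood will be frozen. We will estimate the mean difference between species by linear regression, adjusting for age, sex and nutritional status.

Species assignment will precede modelling. Children whose only test line is falciparum pLDH (T2) will initially be classed as having unspeciated malaria, because this device gives the same pattern in some malariae and ovale infections. Grouping by the printed label could mix their haemoglobin values into the falciparum mean. All will receive prompt therapy that covers falciparum.

Their stored blood will undergo PCR for the four species, with staff blinded to haemoglobin. Confirmed falciparum will join that group, while malariae, ovale and mixed infections will be described separately. Ovale findings will be sent to the ward for a decision on preventing relapse.

As this reactivity varies from one laboratory to another, we will document it for the study lots using approximately ten PCR-verified malariae or ovale monoinfections, sampled without regard to cassette readings. Correct falciparum and uninfected control results will be required.

Omitting unspeciated children may discard real falciparum cases, so a sensitivity analysis will add them to that group. The primary comparison will include T2-only children only after species confirmation.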